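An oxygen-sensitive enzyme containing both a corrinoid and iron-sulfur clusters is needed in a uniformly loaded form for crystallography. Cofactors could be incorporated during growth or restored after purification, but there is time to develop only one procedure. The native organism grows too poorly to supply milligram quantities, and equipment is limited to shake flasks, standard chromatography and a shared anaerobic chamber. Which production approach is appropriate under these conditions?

Incorporate the cofactors during growth, using E. coli carrying the btuCEDFB cobalamin uptake genes and the isc or suf operon. These proteins often need their cofactors to fold, and reconstitution tends to leave aggregates, partial occupancy and adventitious iron, all of which hinder crystallization.

Supplement with about 2 µM hydroxocobalamin, 50 µM iron and 150 µM cysteine, and induce the helper genes early. Near OD 0.8, seal and purge the flasks, then induce overnight at 15 to 18 °C. Reserve the chamber for lysis, affinity purification, gel filtration and crystallization, degassing buffers and plasticware beforehand.

Aim for one cobalt per protein and four irons per [4Fe-4S] cluster. Before committing, check that the enzyme accepts cobalamin, and feed its native corrinoid if it doesn't.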